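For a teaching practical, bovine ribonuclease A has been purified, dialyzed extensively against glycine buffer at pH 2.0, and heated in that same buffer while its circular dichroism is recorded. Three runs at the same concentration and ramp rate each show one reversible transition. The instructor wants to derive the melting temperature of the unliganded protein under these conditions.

Stray metal can inflate Tm when surface groups bind it, particularly histidines above about pH 6.5. At pH 2.0, histidines, amines and most carboxylates are protonated, so trace metal binding is negligible and the curves can be analyzed directly.

The signal y is a population-weighted average of the folded and unfolded baselines, so y = (1 − f)yF + f·yU. Rearranging gives the unfolded fraction, f = (y − yF)/(yU − yF). The populations are equal at Tm, so find where f = 0.5 in each run and report the mean, scatter and pH.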